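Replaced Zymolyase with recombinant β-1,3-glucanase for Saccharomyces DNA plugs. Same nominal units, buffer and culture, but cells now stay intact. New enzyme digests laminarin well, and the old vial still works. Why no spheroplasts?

Most likely you've lost the protease. Zymolyase is a mixture containing both a lytic β-1,3-glucanase and a protease that opens the outer mannoprotein layer. Pure glucanase can digest soluble laminarin well yet barely reach the glucan in an intact cell.

These are the causes I'd consider, in order:

- The mannoprotein coat is blocking access. Pretreat cells with 10 to 30 mM fresh DTT in 100 mM Tris, pH 9.4, for 15 minutes at 30°C, then wash into your usual buffer with 1 M sorbitol. Keep some reducing agent in the digest if the enzyme tolerates it, and use log-phase cells, whose walls open more easily.
- The units aren't equivalent. Zymolyase units measure the fall in turbidity of a yeast suspension, whereas glucanase units usually measure sugar released from laminarin. Titrate against cells.
- The enzyme isn't a lytic type. Many laminarinases, particularly exo-acting ones, work poorly on insoluble wall glucan, and adding more won't help much.
- Your buffer doesn't suit it. If the laminarin assay used different conditions, repeat it in plug buffer, since many glucanases prefer a more acidic pH.

To separate these in an afternoon, work in suspension. Test the new enzyme at your current dose and ten times that, each with and without DTT pretreatment, alongside old Zymolyase and no enzyme. Add a sample briefly treated with proteinase K and washed thoroughly before the glucanase, with a protease-only control. After 30 and 60 minutes, dilute aliquots into 1% SDS and check for clearing or ghosts under phase contrast, because spheroplasts in sorbitol can look deceptively intact.

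Rescue by DTT or protease points to access, while rescue by dose alone points to units. If nothing works, go back to Zymolyase or use a lyticase sold for spheroplasting, which is what I'd do anyway if the plugs are needed soon. Confirm any new recipe on one plug, and save the old vial as your positive control.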